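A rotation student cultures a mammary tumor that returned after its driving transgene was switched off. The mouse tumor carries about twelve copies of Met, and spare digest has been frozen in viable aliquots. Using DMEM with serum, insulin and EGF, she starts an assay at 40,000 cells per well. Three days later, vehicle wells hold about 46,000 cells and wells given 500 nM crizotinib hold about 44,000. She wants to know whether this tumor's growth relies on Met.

**1. Most people would first try more crizotinib. Why is that unlikely to help?**

Doublings equal log2(final count/starting count), so her controls managed only about 0.2. There was almost no proliferation to inhibit at any dose. Met-amplified cells may still depend on the ligand HGF, even when given serum, insulin and EGF.

**2. How should she repeat the experiment?**

She should thaw the digest directly into medium with 250 ng/mL HGF, keeping a small portion without it. Starting over matters because her present culture may have lost amplified cells, which qPCR against the tumor can check. She should then run vehicle and 500 nM crizotinib, each with and without HGF, for three days alongside a non-amplified line, comparing doublings at matched HGF levels.

**3. Which outcome would support reliance on Met?**

HGF should increase both proliferation and phospho-Met, and crizotinib should reverse both, while a Met-independent control grows regardless. She must see this for herself, since support for the requirement is sparse and other groups' findings are mixed.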